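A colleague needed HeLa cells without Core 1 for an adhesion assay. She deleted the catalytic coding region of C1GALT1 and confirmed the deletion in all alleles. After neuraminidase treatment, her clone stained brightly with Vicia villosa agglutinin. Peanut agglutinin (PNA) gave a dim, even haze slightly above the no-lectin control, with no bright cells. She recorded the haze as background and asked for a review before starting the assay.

Her reading is sound. Dim PNA staining deserves suspicion when the disrupted gene is COSMC, because the synthase is still encoded and the related chaperone COSMC2 appears able to keep a little of it working. She removed the catalytic region of the synthase itself, so no chaperone has an enzyme to rescue. The haze is reasonably assigned to binding unrelated to Core 1, and the lack of bright cells argues against wild-type contamination. She can describe the clone as Core 1-deficient and begin the adhesion assay as planned.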